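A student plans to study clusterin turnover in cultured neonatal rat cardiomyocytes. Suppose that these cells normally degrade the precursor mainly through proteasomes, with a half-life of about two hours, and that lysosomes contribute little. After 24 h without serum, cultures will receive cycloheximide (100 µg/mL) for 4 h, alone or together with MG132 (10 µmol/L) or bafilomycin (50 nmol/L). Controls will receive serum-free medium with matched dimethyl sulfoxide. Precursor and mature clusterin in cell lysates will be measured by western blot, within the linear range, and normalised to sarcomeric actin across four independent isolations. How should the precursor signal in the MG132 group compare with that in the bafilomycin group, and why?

With synthesis stopped, the precursor band reports how much of the existing pool survives. Four hours is about two half-lives, so cycloheximide alone should leave roughly a quarter of the starting signal.

One concern is that cycloheximide could itself suppress the routes being tested. It can reduce autophagy and gradually deplete free ubiquitin, but it does not directly inhibit proteasomes or lysosomal proteases. To erase the contrast, it would have to stop most proteasomal degradation early in the chase, which is unlikely when existing proteasomes are long-lived and ubiquitin is largely recycled. Reduced autophagy could hide a lysosomal contribution, but that contribution is small here to begin with. Serum withdrawal may increase it somewhat, though it would have to rival a fast proteasomal route to change the ranking. A clear fall with cycloheximide alone will confirm that turnover continued.

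Precursor can also disappear by being processed into mature clusterin and secreted. MG132 would not prevent that loss, so rescue may be incomplete, while bafilomycin could slow processing by disturbing Golgi acidification. These effects would need to account for much of the precursor's turnover to close the gap, which is unlikely given the mainly proteasomal loss you describe. The mature band will help reveal any large processing change.

The precursor signal should therefore be clearly higher with MG132 than with bafilomycin. As rough estimates, expect 60–90% of the vehicle control with MG132 and 25–35% with bafilomycin, the latter close to cycloheximide alone, giving about a two- to threefold difference. MG132 blocks the main disposal route and preserves precursor already made, whereas bafilomycin leaves that route working. Sarcomeric actin turns over slowly enough to be a suitable reference over these four hours.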